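Does boiling a sample end its reaction? Apparently not always. I've been reading about SpyCatcher and SpyTag, two protein partners that bond permanently. Even after boiling in detergent, leftover partners can go on joining in storage, possibly because one refolds, so a late gel overstates coupling. Anything left able to change may be measured as it ended up, rather than as it was sampled.

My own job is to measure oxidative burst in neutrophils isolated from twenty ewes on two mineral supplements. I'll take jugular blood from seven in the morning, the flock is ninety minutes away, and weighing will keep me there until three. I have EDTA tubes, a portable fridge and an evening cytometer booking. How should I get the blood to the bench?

My blood could sit for over nine hours with living cells in it. The fridge would be my boiling step, reassuring without necessarily stopping anything. Where the proteins gain conjugate, I'd gain apoptotic cells, and might take a weak burst for a property of the ewes. Nor can I quench the sample, since I need it alive.

In cattle, refrigeration doesn't preserve neutrophils for a working day, in either EDTA or acid citrate dextrose. For sheep that's only a suspicion, but I'll borrow the cattle limit and start isolation within three hours of the first bleed. That means finishing by eight and having a driver deliver to a colleague. Beforehand, I'll compare annexin V/propidium iodide viability and burst in paired tubes, processed immediately and at three hours.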